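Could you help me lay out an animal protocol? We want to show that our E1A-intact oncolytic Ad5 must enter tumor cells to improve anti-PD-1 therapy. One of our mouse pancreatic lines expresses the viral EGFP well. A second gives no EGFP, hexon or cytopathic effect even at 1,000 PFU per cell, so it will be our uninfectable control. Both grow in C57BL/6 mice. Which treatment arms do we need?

Your control was labeled uninfectable without an E1A measurement. Mouse cells with that profile can still express E1A, increase MHC I and CD80, and respond in vivo. If those tumors shrank, you could wrongly conclude that entry is unnecessary.

Before ordering animals, expose both lines and a permissive human line to 0, 10, 100 and 1,000 PFU per cell. Probe for E1A at 24 and 48 hours beside an immediately washed sample. Check borderline bands by RT-qPCR, including a reaction without reverse transcriptase. Your control qualifies only if E1A is absent at the highest dose and the human cells are positive.

If new E1A appears, keep that line as a second treatment model and find another negative control. Measure its surface MHC I and CD80 at about 100 PFU per cell without gating on EGFP.

Then compare vehicle, live virus and UV-inactivated virus, each with and without anti-PD-1. Add CD8 depletion and, if your virus is armed, unarmed vector. Evidence for responses after stalled infection is limited, so let these arms establish yours.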